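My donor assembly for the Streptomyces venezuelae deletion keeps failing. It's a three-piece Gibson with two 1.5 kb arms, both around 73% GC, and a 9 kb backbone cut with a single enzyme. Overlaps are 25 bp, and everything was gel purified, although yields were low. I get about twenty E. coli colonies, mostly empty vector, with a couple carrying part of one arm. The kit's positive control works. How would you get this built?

I'd fuse the arms first by overlap PCR, then do a two-piece assembly. Scarce insert and GC-rich overlaps that misanneal are probably letting empty vector win.

Use Q5 with GC enhancer, check the 3 kb product, and column purify if it's a single band, which saves yield. Redesign any hairpin-prone or repetitive overlaps as 30 to 40 bp in lower-GC sequence.

Digest the backbone thoroughly, with two enzymes if possible, and dephosphorylate it. Assemble 100 ng with about 70 ng of insert for an hour at 50°C, and transform alongside a vector-only reaction. Similar counts mean background still dominates. Sequence positives as whole plasmids.

If partial inserts persist, use a stable cloning strain at 30°C, and switch to restriction ligation or Golden Gate, which avoid long overlaps.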